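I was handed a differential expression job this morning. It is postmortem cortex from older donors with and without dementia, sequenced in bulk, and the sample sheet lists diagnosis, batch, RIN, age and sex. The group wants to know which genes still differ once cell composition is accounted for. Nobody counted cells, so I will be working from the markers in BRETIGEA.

A rushed analysis would claim to control for six cell types when one score probably tracks little. BRETIGEA's oligodendrocyte progenitor (OPC) markers typically correlate with each other at only about 0.1 in this tissue, against 0.4–0.8 for the others, yet the software scores them regardless. I'll plan on five types and verify that choice.

First, I'll take 100 top markers per type, a convenient number, and find their median pairwise Pearson correlation across donors. I'll treat 0.1 as poor and 0.4 as workable, remembering that these are only guides.

Second, I'll estimate composition 100 times, each time drawing 50 random markers from the top 500, or 25 from 250 for OPCs, and correlate the runs. A type goes if its markers disagree and its estimates wander. The smaller OPC draw could itself reduce stability, so I need both checks. Correlating a score with its own markers would be circular, and nested lists would agree partly through shared genes.

Third, I'll compute SVD scores for the survivors. If I use digital sorting instead, I'll take medians of linear-scale marker expression.

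Fourth, I'll fit expression that hasn't already been corrected for covariates:

`~ diagnosis + batch + RIN + age + sex + neuron + astrocyte + microglia + oligodendrocyte + endothelial`

If the estimates sum to one, I'll omit a reference type.

Fifth, I'll check plausibility. For Alzheimer's cases, I'd expect modestly lower neuronal and higher microglial estimates, which cannot tell me absolute cell loss.

Finally, I'll compare with the unadjusted fit, which tends to overstate neuronal decreases and glial increases while masking the reverse. Assigning changes to particular cells would take further modeling and replication. I don't know how much an OPC term would distort the results, but I can refit with it to see.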